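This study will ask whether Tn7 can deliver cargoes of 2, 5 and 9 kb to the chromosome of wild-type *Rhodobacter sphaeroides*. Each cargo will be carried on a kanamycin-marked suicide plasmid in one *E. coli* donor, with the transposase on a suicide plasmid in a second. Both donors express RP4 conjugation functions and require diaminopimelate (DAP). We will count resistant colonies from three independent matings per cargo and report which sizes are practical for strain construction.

Every mating will also include a DAP-requiring conjugal helper carrying pEVS104. With the two donors alone, a wild-type background of this species can yield no colonies, so a zero could be misread as a cargo limit. The apparently redundant helper restores recovery, by a mechanism not yet identified.

Initial conditions will follow those that work in *Novosphingobium aromaticivorans*. Recipient, transposase donor, transposon donor and helper, each at OD600 3, will be combined at 1,000, 200, 400 and 400 µL respectively. Cells will be pelleted at 4,000 × g, mated for 4 hours at 30°C on antibiotic-free agar with 300 µM DAP, and plated on kanamycin without DAP.

The outcome will be integrants per viable recipient, with insertions verified by junction PCR and background measured in a no-transposase control.

Pre-expressing tnsABCD from the curable replicating plasmid pTNS++ raises recovery substantially over triparental mating, though not necessarily over mating with the helper. If counts are too sparse to compare, we will repeat all three cargoes in a recipient carrying pTNS++ before calling any size impractical.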